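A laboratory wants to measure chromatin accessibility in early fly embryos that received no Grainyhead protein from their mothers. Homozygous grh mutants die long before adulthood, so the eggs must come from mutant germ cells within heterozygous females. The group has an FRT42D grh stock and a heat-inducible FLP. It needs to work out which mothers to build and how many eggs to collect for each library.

Begin with the mothers. Crossing grh/CyO to ovoD/CyO gives four equally frequent classes. CyO homozygotes die, so grh/ovoD daughters should make up 1/3 × 1/2 = 1/6 of adults. However, the common 2R ovoD chromosome is lethal over grh, probably because its insertion disrupts the gene, although that is unmapped. The sixth becomes essentially zero, however many vials are used.

The homolog must therefore be viable over grh and leave a visible mark in eggs. FRT42D ubi-GFP meets both requirements. Heat-shocking hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae produces some germ cells with two grh copies and no GFP, while all others still load GFP into eggs. It follows that you should mate these females to non-GFP males and hand-pick dark embryos before processing.

Nonrecombinant germlines keep laying. If a pilot gives a dark fraction f and a correctly staged fraction s, screening N embryos yields Nfs. For T embryos, screen N = T/(fs).

Finally, inferring genotype from a paternal ftz-lacZ balancer assumes that every carrier expresses it. Without maternal grh that assumption can fail, so absent expression cannot identify zygotic mutants.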